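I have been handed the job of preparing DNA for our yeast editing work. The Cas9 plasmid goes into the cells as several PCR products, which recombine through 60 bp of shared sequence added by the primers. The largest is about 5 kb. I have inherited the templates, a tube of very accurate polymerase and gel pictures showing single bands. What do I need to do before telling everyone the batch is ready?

I should re-amplify every purified, diluted piece using 20-base primers at its very tips. Long products can lack complete overlaps yet look normal on gels, which may cost me more assemblies than point mutations would. The tailed primers are unsuitable because they restore whatever is missing. I will run water and an assembled plasmid alongside. Any piece that fails while the plasmid works gets remade with another polymerase, even a less accurate one, and tested again. The evidence is slim, so I will check that my edited fraction actually rises.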